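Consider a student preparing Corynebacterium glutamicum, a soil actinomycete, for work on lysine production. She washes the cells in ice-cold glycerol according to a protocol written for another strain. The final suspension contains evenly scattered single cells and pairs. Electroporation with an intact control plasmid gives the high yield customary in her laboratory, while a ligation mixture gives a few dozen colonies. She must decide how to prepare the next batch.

Blaming the sparse ligation plate on cold washing would send her after a fault these cells do not have. Room-temperature washes are worth trying when a strain clumps in the cold and transforms poorly, probably because aggregates shield cells from DNA. Her cells remain dispersed, and the intact plasmid shows that they are competent. Ligations ordinarily give fewer colonies. She should prepare the next batch on ice as before, track the control's efficiency as colonies/(micrograms of DNA × fraction plated), and screen the clones she has.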